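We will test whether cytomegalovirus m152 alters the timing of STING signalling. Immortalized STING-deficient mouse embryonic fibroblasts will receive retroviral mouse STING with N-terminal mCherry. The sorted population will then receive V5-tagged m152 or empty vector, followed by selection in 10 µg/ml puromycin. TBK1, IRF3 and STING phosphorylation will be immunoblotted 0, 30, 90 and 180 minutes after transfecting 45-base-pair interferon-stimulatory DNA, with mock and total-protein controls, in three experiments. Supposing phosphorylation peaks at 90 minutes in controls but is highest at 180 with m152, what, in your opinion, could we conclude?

You could conclude that m152 delays DNA-triggered STING signalling in these cells, provided the shift appears consistently across the three experiments after normalisation to total protein.

The comparison is well matched. Both lines come from the same sorted STING population, and both undergo the second transduction and puromycin selection. The mCherry tag or retroviral expression could influence absolute kinetics, but both lines share them, and the control response shows that the fusion protein signals. Mock transfections account for stimulation by the reagent, while the total-protein blots distinguish altered phosphorylation from altered abundance of STING, TBK1 or IRF3.

The shape of the response is also informative. Simply weakening the signal would give a lower curve that still peaked at 90 minutes. A signal that rises between 90 and 180 minutes while the control falls has changed its timing. Since 180 minutes is your last sample, describe it as the highest observed value, because the true maximum could lie on either side of it. The data establish a delay without fixing its exact length or showing whether total output is reduced.

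A shift in all three phosphoproteins points to a step at or before TBK1 activation on STING. That would fit slower movement of STING from the endoplasmic reticulum to the Golgi, although the blots do not identify the step. Imaging the mCherry fusion over the same time course would be a natural next experiment.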